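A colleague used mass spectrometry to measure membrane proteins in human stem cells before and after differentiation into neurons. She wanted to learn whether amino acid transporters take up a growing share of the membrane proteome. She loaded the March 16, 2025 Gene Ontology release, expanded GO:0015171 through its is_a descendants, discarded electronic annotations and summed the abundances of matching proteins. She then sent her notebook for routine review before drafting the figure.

Reported as it stands, this sum would count any detected ionotropic glutamate receptors as transporters, so synapse formation could be mistaken for greater investment in amino acid uptake. Her release places their term, GO:0004970, below GO:0015171. Yet glutamate is only the signal that opens these channels to inorganic ions. Discarding electronic annotations cannot repair a mistake in the hierarchy.

She should return to the term list and display each definition alongside the proteins directly assigned to it. Every contributing term must imply passage of an amino acid through the membrane, and any that fails should be followed back to the responsible link. She should then drop GO:0004970 and any other misplaced term, descendants included, and match unpropagated annotations against the remainder. Proteins with valid transport support elsewhere keep their place.

A breakdown by family, domain and other functions should show no glutamate receptors, with detected carriers such as SLC7A5 retained. She can then recalculate. The correction depends on how abundant the receptors are, which comparing the two sums will reveal.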